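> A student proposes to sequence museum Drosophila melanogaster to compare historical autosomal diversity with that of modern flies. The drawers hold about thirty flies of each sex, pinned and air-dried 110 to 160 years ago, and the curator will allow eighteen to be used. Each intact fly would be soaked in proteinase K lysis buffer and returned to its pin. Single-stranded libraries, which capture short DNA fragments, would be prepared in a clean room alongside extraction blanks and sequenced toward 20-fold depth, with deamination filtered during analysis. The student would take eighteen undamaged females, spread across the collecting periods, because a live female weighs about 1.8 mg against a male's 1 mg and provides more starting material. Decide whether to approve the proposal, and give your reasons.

The proposal depends on recovering enough distinct, mappable molecules from each irreplaceable fly. Fragmentation, modern contamination and deamination are the obvious threats, but single-stranded libraries, the clean room, blanks and filtering address them. Soaking preserves the specimen's exterior, and eighteen diploid genomes are ample for an overall diversity estimate.

That leaves the choice of females. Stored sperm could introduce a mate's alleles and inflate heterozygosity. However, hundreds to a few thousand haploid sperm are set against hundreds of thousands of the female's own genome copies, so they should contribute little unless preserved far better. Females also supply two X chromosomes, but an autosomal study gains nothing from that.

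The argument therefore rests on weight, which describes a living fly. What remains after a century depends heavily on what happened just after death, when nucleases and gut microbes could act until the tissue dried. A larger, wetter abdomen full of eggs plausibly dries more slowly, and much of its extra mass is yolk and water. A female could thus start with more DNA yet retain fewer fragments long enough to map, although labs report mixed results on whether larger specimens preserve worse. Her weight advantage is under twofold, whereas the mappable fraction falls steeply as average fragment length drops toward thirty bases. Single-stranded preparation captures very short pieces but cannot make them mappable, and blanks would not reveal this loss.

Poorer preservation in females is a risk, not an established property of these drawers. Still, it makes the direction of the advantage uncertain, and taking eighteen females at once would spend the whole allowance before anyone could find out. Males are equally available and equally informative about autosomes.

The proposal should be approved with the sampling amended. The first batch should comprise three males and three females, paired by collection and age, and sequenced shallowly to compare fragment length, fly DNA fraction and projected unique coverage. All six count toward the study. So small a comparison will detect only a large difference, but that is the kind that matters. The remaining twelve should come from the clearly better sex, or from both if neither wins.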